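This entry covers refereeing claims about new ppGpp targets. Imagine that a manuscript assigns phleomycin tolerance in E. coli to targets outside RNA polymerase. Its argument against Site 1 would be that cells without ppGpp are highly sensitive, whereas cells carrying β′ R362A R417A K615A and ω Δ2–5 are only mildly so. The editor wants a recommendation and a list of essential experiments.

1. Challenge the exclusion of Site 1 first, since the search for other targets rests on it. The authors' allele may still bind ppGpp. A different allele of that site, β′ K615A I619A D622A Q623A (KIDQ), produces almost the full phleomycin sensitivity of ppGpp loss.

2. Request KIDQ with ω left intact. Its elongating polymerase has essentially lost the ppGpp response, making it the appropriate test.

3. Ask for wild type, KIDQ, ΔrelA ΔspoT and the combined mutant at doses with countable survivors. KIDQ approaching the null, without adding to it, would leave little protection for outside targets to explain.

4. Require binding or ppGpp-induced pausing data, with wild type alongside, for every mutant used to dismiss a site. Mild sensitivity cannot show that a site is unimportant unless the site is disabled.

5. Read negative nitrocellulose spotting results carefully. Usable concentrations of elongation complex do not saturate binding, so a weak interaction can be overlooked.

6. Recommend major revision, with the KIDQ comparison as a condition of acceptance.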